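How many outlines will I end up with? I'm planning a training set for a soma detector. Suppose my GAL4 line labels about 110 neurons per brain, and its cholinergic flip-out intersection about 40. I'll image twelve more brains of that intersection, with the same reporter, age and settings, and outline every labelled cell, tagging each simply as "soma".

Best answer: A parent count beside an intersection count invites reading one as a portion of the other. That can mislead when labels differ, because the smaller set may contain things that the larger lacks. Fly flip-outs can apparently label many cells outside the counted parent, for unknown reasons, so "36% of the line" could be too high and "70 remaining" too low.

For that to hurt you, though, your answer would have to depend on membership in the parent. It doesn't. Any outside cells are already included in the 40, and they are still somata. Multiply 40 by twelve, expect about 480 outlines, and go ahead with the imaging.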